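How much does a result in the standard medium tell me? I've been reading about drugs dispersed in acid-resistant polymer. They can release well at the customary test pH and badly just below it, probably crystallising while trapped, whereas ordinary crystals hardly notice the change. The choice of medium can decide which formulation looks good.

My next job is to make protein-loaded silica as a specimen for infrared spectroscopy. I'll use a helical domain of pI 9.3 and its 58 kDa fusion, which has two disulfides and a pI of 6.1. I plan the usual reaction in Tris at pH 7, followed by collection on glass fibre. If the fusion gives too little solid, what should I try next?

I would again be judging two materials at a single point, although each has its own working range. Tris stands where the test fluid stood, but my error would run the other way: the polymer gets too much credit, while my fusion would get too little. I might abandon a perfectly obtainable specimen.

A fusion that is near-neutral overall can form particles too small to filter in Tris, despite its basic portion, probably because it attracts silica weakly. I won't reach for magnesium, which can add solid while missing most of the protein.

I'll try 50 mM glycine at pH 7.4, watching the pH because glycine barely buffers there. It can capture nearly everything, though support is thin. I'll run 1 mL beside Tris and a fallback of Tris with 20 mM calcium chloride, spin after an hour, and scale up whichever loses least protein to supernatant and wash.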